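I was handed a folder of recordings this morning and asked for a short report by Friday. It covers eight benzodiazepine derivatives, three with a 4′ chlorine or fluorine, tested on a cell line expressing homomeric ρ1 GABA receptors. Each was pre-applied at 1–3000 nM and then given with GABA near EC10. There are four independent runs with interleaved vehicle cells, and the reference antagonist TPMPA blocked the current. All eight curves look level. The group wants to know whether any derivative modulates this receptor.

Can I take level curves at face value? The halogenated compounds make me pause. At a receptor such as α1β2γ2, they might enhance current through the classical benzodiazepine site and reduce it through another, leaving little net change. There I would ask for full curves in 3 µM flumazenil and look for responses smaller than those to GABA plus flumazenil.

These cells express ρ1 homomers, though. The classical site lies between α and γ subunits, and this receptor has neither. No enhancement from that site can be covering up inhibition, so adding flumazenil would not help answer the question.

The job needs only the usual analysis. I will express each response as a fraction of that cell's GABA control, correct for drift using vehicle cells at matching times, and plot means and confidence intervals across the four runs. The TPMPA control shows that the assay can register a block. If the ratios stay near 1 without a concentration trend, I will report no detectable modulation of ρ1 up to 3 µM under these conditions, making no claim about other subtypes.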